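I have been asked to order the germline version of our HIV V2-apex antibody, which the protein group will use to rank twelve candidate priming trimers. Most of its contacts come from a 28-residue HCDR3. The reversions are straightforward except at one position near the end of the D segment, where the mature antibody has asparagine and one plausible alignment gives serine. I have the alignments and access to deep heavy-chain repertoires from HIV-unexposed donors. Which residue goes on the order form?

My first thought was to refine the alignment, but that would only tell me about one recombination in one person. This construct has to represent future vaccinees, whose own trimming and nucleotide addition may usually produce a third residue. Keeping asparagine could also flatter a weak trimer.

I will revert the clearly templated D and J residues, then write an amino acid pattern from the D motif through the end of HCDR3. It will have fixed spacing, an anchored end and a wildcard at the disputed position. Mutated D positions can match either germline or mature residues, and the V-D junction stays free. I will search the unexposed repertoires at length 28, widening the range if matches are scarce.

Counting each clonotype once per donor, I will tally all twenty residues and order the most frequent, even if it weakens binding. It should recur across donors and survive dropping any one of them. Sparse or nearly tied counts get labeled uncertain. Evidence for this approach is thin, so promising trimers still need testing against varied natural junctions.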